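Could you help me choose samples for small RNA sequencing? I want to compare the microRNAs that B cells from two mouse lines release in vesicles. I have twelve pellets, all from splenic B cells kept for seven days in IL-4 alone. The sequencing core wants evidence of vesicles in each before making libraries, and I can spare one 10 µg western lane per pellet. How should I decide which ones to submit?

Most people would blot for CD81, since B cells express it, and drop the negatives. That could discard good samples, because vesicles from IL-4-only cultures do not reliably show CD81 or CD63. CD81 becomes strong with LPS, and CD63 with LPS plus IL-4.

Spend your lane on CD9, under non-reducing conditions. The evidence is limited, so pilot it on both mouse lines first. Submit pellets with CD9 clearly above processed cell-free medium and no calnexin, provided cell lysate shows calnexin. Passing supports vesicle content but does not guarantee good libraries.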